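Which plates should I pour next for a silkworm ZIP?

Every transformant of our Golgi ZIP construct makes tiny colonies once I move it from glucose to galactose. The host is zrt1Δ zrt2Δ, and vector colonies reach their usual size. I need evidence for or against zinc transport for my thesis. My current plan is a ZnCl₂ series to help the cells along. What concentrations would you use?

Tiny colonies like these can arise when the protein burdens the cell, when it drains zinc from the Golgi, or when the released zinc builds up in the cytosol. The last can apparently happen even without Zrt1 and Zrt2. Your supplement might therefore make things worse, and you could not tell transport from two stresses piling up.

Pour galactose plates with 20 µM TPEN first, plus untreated ones, and spot both strains on each. TPEN binds zinc inside cells. Drop the concentration if it stunts the vector. Above all, ask whether the silkworm strain actually grows more than it did without TPEN, since catching up with an inhibited control means nothing. Such recovery favors cytosolic excess, because chelation should fix neither burden nor depletion.

If you also pour zinc plates, include 3 mM, as less may miss the sensitivity. Recovery there would suggest Golgi depletion, while no response to either additive settles nothing.

In your thesis, call TPEN rescue "consistent with zinc transport into the cytosol." Evidence that ZIPs generally behave this way is slim, so add a transport-dead control.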